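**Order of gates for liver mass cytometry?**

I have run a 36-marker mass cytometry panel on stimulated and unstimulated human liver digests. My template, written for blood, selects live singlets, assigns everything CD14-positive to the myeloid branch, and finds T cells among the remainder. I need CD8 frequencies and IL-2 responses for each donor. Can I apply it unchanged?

Gate CD3-positive CD8 T cells first, then examine CD14 within them. Some liver CD8 cells carry CD14, apparently borrowed from myeloid cells, and are especially strong cytokine producers. Your template would understate both frequency and function, typically losing under a tenth of the cells but nearly half in some donors. Exclude doublets using DNA signal, event length and CD45 intensity, then report the total and both subsets. Labs differ on how common these cells are, so check each donor's fraction, ideally in a fresh, uncultured aliquot.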